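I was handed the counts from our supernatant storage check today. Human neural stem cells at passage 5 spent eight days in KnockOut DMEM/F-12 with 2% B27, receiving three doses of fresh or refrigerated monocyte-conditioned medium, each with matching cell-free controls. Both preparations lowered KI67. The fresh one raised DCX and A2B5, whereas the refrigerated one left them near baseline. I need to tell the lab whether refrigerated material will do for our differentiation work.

Could those flat markers be the assay's fault? I would worry about that with Neurobasal/B27, which can hide differentiation despite falling KI67, or with heavily passaged cells, which can lose their glial response. But these are young cells in KnockOut DMEM/F-12 with B27, and they responded to fresh material. I don't need another medium comparison.

I'll fit percent positive ~ conditioning × storage × dose + (1 | experiment) as usual. If the intervals support a weaker response after refrigeration, I'll report lost activity and recommend fresh supernatant.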